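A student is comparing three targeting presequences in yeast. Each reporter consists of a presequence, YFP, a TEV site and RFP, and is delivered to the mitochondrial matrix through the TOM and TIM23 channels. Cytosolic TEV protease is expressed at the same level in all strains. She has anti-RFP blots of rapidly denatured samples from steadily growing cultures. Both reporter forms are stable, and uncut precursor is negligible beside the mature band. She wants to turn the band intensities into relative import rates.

The calculation follows from the fates open to each molecule.

1. A new reporter in the cytosol is imported with rate constant k or cut with effective rate constant c. Treating both processes as first order, the probability that import wins is f = k/(k + c).

2. Next, ask whether a winner can still be cut. This is a concern in peroxisomes, which admit folded proteins with their binding partners. Protease can probably accompany its substrate there, so one must image the released fluorophore and weight its brightness by compartment volume. This reporter, however, passes through TOM and TIM23 as an unfolded chain. A bound protease is left outside, and imported reporter stays uncut. The blot is a suitable readout.

3. Let P be the cytosolic precursor pool. Imported, uncut reporter forms at rate kP, and free RFP forms at rate cP.

4. Both products are stable, so they are diluted by growth at the same rate, μ. At steady state their amounts are I = kP/μ and C = cP/μ.

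5. Each product carries one RFP, so the antibody reports on both. Measure I from the mature, uncut band and C from the free RFP band, subtracting background and staying within the linear range of detection. Count the mature band as uncut even though it has lost its presequence, since that processing is part of normal import.

6. Dividing cancels P and μ, giving I/C = k/c and f = I/(I + C). No volume correction is needed, because bands already measure amounts.

7. Matched protease and an identical, equally accessible site make c the same across strains. For presequences A and B, it follows that kA/kB = (IA/CA)/(IB/CB).

The student should quantify replicate blots at a protease level where both bands are measurable, then rank by I/C. The largest ratio identifies the fastest presequence.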